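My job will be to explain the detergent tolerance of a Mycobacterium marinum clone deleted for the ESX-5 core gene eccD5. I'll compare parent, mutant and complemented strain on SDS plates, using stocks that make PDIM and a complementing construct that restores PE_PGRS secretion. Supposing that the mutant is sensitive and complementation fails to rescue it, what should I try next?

Most people would suspect the construct, but restored secretion shows that it works.

I'm more struck that this clone was propagated through a normally lethal loss. Such growth enriches whatever evades the cost. Gene-edited cultures probably drift for a related reason, as cells that received little toxic delivery reagent overtake the edited ones.

Here, the evaders are cells with permeable outer membranes. Returning eccD5 wouldn't repair an unrelated leak, so I could be pinning the background's detergent sensitivity on the gene.

Making PDIM doesn't establish that the barrier is sound. I'll test it next on triplicate lawns of all three strains, using discs with 200 µg ampicillin and 25 µg clavulanic acid. If mutant and complemented strain both give larger zones than the parent, beyond replicate scatter, I'll infer a secondary defect and won't attribute the unrescued SDS phenotype to eccD5.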